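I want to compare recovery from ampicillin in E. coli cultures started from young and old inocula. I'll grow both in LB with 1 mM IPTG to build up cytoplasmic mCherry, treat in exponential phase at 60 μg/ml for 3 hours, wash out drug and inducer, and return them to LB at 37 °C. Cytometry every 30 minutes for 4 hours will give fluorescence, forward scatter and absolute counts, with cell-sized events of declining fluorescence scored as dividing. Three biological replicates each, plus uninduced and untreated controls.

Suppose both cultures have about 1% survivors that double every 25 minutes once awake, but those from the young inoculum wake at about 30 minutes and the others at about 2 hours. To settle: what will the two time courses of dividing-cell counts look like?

Your comparison relies on dimming meaning the same thing in both cultures, so I would first consider leakage from damaged cells. With 99 casualties per survivor, even 1% of them lingering as dim, cell-sized events would rival your starting signal, and that background needn't cancel between inocula. However, ampicillin lysis generally dumps mCherry abruptly and collapses scatter, and most of it will have happened before washing. Dividing cells retain their scatter, dim progressively and increase in number. Leakage could blur the first doubling, but it cannot mimic sustained multiplication in your absolute counts.

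Starting brightness could also differ, since survivors that stayed dormant after inoculation will carry mainly the mCherry they made beforehand. Having IPTG in the precultures covers this, and you can judge dimming against each culture's own post-wash peak. The early wakers will dilute their label a few hundredfold and may approach your uninduced control, so keep following them by scatter. That affects only the last points, well after the curves separate.

You should therefore see two parallel exponential rises on a log plot, about 90 minutes apart. Relative to the starting survivor number, the young-inoculum count will rise after 30 minutes to roughly 2 at one hour, 12 at two hours, 64 at three and 340 at four. The old-inoculum count will stay near background until two hours, then reach roughly 5 at three hours and 28 at four. With equal starting numbers and cultures still dilute, the young one stays about twelvefold ahead once both are growing.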